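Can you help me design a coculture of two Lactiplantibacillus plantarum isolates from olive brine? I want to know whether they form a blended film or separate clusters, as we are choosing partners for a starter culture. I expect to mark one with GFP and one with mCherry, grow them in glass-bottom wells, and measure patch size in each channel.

The standard approach is to give each isolate a color and mix them at once, but that assumes marking leaves their growth unchanged. A clinical Streptococcus mutans isolate in static sucrose culture can form an even layer with a GFP construct and clumps with an mCherry construct. The mechanism is uncertain, and for your species this is a possibility to test.

Begin with each marked strain next to its unmarked parent, in three independent cultures free of antibiotic. Add marked cultures under selection if your coculture needs it. Check that the cells stay fluorescent, then compare brightfield images from at least five spots per well. If a strain repeatedly falls outside its parent's variation, try the other reporter and compare again. Should both fail, test another transformant, vector or marker.

Combine only strains that match, at 1:1 and with the same total inoculum as single-strain wells. Judge each against the same marked strain growing alone. A label could still influence the coculture, so when both isolates pass in both colors, run both pairings before choosing your starter partners.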